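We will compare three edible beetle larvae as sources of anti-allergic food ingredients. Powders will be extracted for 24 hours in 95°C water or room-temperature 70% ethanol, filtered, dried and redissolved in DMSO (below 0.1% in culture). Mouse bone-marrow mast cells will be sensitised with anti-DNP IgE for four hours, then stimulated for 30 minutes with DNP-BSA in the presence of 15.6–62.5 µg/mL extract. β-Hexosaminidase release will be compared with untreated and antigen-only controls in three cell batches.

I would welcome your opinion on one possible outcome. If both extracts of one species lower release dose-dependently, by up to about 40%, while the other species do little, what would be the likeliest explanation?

Cell damage is the first alternative to consider. However, β-hexosaminidase is preformed, so membrane injury would tend to raise its level in the supernatant. Toxicity would have to silence roughly 40% of cells within 30 minutes without leakage, which is unlikely at these doses.

The extract also travels with the supernatant into the enzyme assay, where it could suppress the readout. Chitin-derived sugars are candidate inhibitors, but even pure N-acetylglucosamine at 62.5 µg/mL would be only about 0.3 mM, and the real content would be far too low for such a weak inhibitor. Pigment would raise an absorbance reading, as would any insect hexosaminidase surviving extraction. Adding extract to supernatant from already stimulated cells would check for interference directly.

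Handling is unlikely to create the pattern. Drying removes ethanol, DMSO below 0.1% has little effect, and the inactive species share the same solvents and filters.

The likeliest explanation is therefore real, partial inhibition of IgE-triggered degranulation by constituents more abundant in that species or its diet. Activity in both extracts suggests fairly polar, heat-stable compounds, although they need not be identical. Because exposure follows sensitisation, they probably act on receptor triggering, downstream signalling or granule fusion.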